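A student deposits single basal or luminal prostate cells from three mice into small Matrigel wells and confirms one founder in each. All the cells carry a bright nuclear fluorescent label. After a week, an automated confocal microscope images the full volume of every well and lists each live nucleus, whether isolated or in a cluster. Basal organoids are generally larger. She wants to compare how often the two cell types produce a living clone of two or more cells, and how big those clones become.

**Question 1. When would a difference in organoid size distort a frequency comparison, and does it here?**

Distortion arises when a clone must grow to a certain size before anyone notices it. A population that makes small clones then loses more of its positive wells and seems to contain fewer progenitors. In that situation, each well, even one that looks empty, should be dissociated and replated to test for colony-forming cells. This student's microscope registers individual nuclei throughout every well. A two-cell clone is recorded along with the largest organoid, so the smaller luminal clones are not lost. She can answer her question directly from the images.

**Question 2. How should she calculate and compare the results?**

First, she lists all wells with a confirmed founder, keeping those in which the cell later died. Second, she marks a well positive if it holds at least two live nuclei at one week. Third, she divides positive wells by listed wells for each cell type in each mouse. Fourth, she calculates the basal minus luminal difference within each mouse and reports the mean with a confidence interval, showing all three pairs because so few animals give limited precision. Finally, she takes the nuclear counts of positive wells and reports their median and distribution for each cell type. Keeping frequency and size apart shows whether a population starts clones more often, grows them larger, or does both.

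**Question 3. What may she conclude?**

She may state how often each cell type forms a surviving clone in this medium and how many cells those clones contain. Nuclear counts do not show whether the descendants could form further colonies, which is a different question from hers. Growth in culture also need not reflect what the founders were doing in the prostate, and a claim that they are stem cells would need transplantation.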